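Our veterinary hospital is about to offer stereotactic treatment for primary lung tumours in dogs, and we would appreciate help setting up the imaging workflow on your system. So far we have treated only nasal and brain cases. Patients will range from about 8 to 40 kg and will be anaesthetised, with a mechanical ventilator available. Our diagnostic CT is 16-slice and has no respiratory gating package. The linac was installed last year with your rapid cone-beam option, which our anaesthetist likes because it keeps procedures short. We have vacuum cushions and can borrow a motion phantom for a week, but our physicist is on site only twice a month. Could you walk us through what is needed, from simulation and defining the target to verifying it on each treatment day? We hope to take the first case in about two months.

I would simulate, image and treat in the same ventilator-controlled breath hold. This needs no 4DCT and suits rapid cone-beam, which during breathing may capture only part of the tumour's travel.

1. Position the dog sternally in an indexed cushion, and scan soon after induction to limit atelectasis.
2. Induce apnoea with mild hyperventilation, adding neuromuscular blockade if needed. Hold about 10 cmH2O for 20 to 40 seconds, as your anaesthetist allows.
3. Scan the whole lungs at 1 to 2 mm, add contrast, and repeat the tumour region in three holds.
4. Combine the tumour outlines from those holds and add about 5 mm for the PTV, subject to physics review.
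5. Plan short, interruptible arcs with a heterogeneity-aware algorithm and a grid of 2 mm or finer.
6. Each day, reproduce the recorded pressure, acquire cone-beam within one hold, match bone then tumour, and check nearby organs. Treat only during holds, reimaging midway.

If holds are poorly tolerated, ventilate with small, fixed breaths, build an ITV spanning inspiratory and expiratory scans, and verify with a roughly 60 second cone-beam. Ventilated breathing lingers at exhale, so with large excursions a rapid scan may show little beyond that position, even over a whole breath. Check this on the phantom with your ventilator's timing.

Book the phantom to overlap a physicist visit for end-to-end testing of both methods, including beam interruptions. Rehearse starting and stopping holds from outside the bunker, and schedule the first fraction with your physicist present.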